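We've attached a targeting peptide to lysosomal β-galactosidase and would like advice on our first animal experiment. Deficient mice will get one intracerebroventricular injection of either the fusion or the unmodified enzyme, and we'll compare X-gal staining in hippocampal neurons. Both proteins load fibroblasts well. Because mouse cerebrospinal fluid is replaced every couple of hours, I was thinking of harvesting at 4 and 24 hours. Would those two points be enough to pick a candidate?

Timing the harvest by fluid turnover is common, but turnover tells you when enzyme leaves the fluid, which can be long before it builds up in neurons. Unmodified enzyme stains mainly around vessels on the first day and appears in hippocampal neurons at about 48 hours. Both of your candidates could work and still look negative.

Make 48 hours your main harvest and put the second at 72 to 96 hours. Keep 24 hours only if you want to test whether the peptide speeds arrival. The timing is loosely established even for ordinary enzyme, so pilot the fusion across those days.

Estimate the activity surviving a wait t as 2^(−t/H). The unmodified enzyme's half-life H is about nine days in fibroblasts, implying a loss of roughly a quarter over four days, though neurons and your fusion may differ.

Rank the candidates on neuronal layers alone, using wild-type and untreated controls. Check lysosomal processing by blotting for the mature form, about 20 kDa below the unmodified precursor. If either candidate stains only vessels, harvest later before dropping it.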